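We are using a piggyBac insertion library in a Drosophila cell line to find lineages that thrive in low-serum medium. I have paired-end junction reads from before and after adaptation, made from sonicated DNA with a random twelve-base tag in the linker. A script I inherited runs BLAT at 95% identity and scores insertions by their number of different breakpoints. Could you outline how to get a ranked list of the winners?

Replace the BLAT stage with BWA-MEM, and do not carry the 95% rule over. A long-cultured fly line may differ locally from the reference. Because an insertion's reads all include the same neighbouring DNA, that rule can throw out your best grower almost entirely and promote the runners-up.

1. Extract the tags before trimming. After alignment, require three perfectly matched genomic bases beside the transposon and 60 or more aligned bases.
2. Admit reads in repeats only at high mapping quality, and keep uncertain placements out of the ranking. Pool positions within about seven bases.
3. Rank each insertion by its distinct tags divided by the total across insertions, comparing before with after. Winners use up the available breakpoints, so your script would understate them even with a correction. Read shares make a useful second opinion.
4. Check the pipeline on isolated clones with independently measured copy numbers. A two-copy clone should yield two sites near 50%, and a single-copy clone mixed in at 75% should come back close to that.

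I cannot promise that fly cells behave like the one line behind this advice, so finish step 4 before fixing your settings.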